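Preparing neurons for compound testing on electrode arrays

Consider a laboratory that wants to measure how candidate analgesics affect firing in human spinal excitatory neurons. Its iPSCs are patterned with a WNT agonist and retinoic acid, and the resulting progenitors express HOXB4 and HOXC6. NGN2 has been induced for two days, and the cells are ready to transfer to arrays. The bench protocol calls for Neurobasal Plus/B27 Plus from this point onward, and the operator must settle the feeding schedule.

The intended region decides whether this protocol needs altering. Early contact with Plus steers newly induced neurons toward posterior fates, so forebrain cultures should spend their first week after transfer in Neurobasal with retinoid-free B27. Here the target is spinal cord, and posterior identity is already intended. The bench protocol therefore stands.

Transfer the cells directly into Plus with the usual plating additives. After the routine first-week feeds, renew half the medium every four to five days. Confirm the expected spinal markers, as for any batch, before testing compounds.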